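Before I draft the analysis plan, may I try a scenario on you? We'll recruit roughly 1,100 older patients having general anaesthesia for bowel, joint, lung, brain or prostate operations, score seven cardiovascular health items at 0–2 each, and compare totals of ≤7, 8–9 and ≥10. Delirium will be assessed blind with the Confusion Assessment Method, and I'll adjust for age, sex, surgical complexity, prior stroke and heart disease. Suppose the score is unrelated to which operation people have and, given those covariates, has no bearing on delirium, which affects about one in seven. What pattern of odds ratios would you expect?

The path to the odds ratio starts with roughly 1,100 patients, of whom about 157 develop delirium. Each patient is placed in a score band, undergoes an operation and is assessed. For a spurious association to emerge, one of those steps must sort cases unevenly among the bands.

The operation is the first candidate. Brain surgery may raise delirium risk considerably, and adjustment for complexity may not fully capture that. To confound the comparison, however, it must also be more common in some score bands, which the scenario excludes. Even a large neurosurgical effect therefore lifts risk across all bands alike. Pooling can slightly shrink a real odds ratio, but it cannot move a null one in this way, and chance imbalances should be modest at this sample size.

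At assessment, some cases will be left behind because delirium fluctuates and hypoactive episodes are easily missed. With blinded assessors and a common schedule, those losses should be similar across bands, reducing precision without creating a gradient.

The surviving cases then enter the model. Low scorers may be older or have more stroke and heart disease, so crude odds ratios could suggest that better cardiovascular health is protective. Those variables are adjusted for, and provided age is modelled sensibly, that apparent benefit should disappear. About 157 events are adequate for this number of terms.

The expected adjusted odds ratios are therefore about 1.0 for both 8–9 and ≥10 against ≤7, with no systematic trend. With similarly sized bands, each would contain about 52 cases, giving a rough standard error of 0.21 on the log odds ratio and a 95% interval of about 0.65–1.5 around an estimate of 1. Unequal bands would generally widen this. Observed values such as 0.85 or 1.2, even falling in an apparently orderly sequence, would be entirely compatible with no effect.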